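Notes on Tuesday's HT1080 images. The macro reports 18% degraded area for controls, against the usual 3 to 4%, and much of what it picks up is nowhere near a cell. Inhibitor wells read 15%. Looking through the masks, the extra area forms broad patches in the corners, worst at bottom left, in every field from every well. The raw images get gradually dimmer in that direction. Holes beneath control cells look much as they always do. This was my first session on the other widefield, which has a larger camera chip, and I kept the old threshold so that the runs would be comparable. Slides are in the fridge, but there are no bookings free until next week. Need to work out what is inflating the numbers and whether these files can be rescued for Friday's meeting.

This is almost certainly uneven illumination. The larger chip sees more of the dim edge of the field, so intact gelatin in the corners falls below my old threshold. A pattern that sits in the same place in every field belongs to the microscope, and it would inflate both groups and hide the inhibitor effect. The files should be rescuable, provided the corners are still clearly above camera background.

Working on copies, I'll do the following:

- Build a flat-field image. Fields of intact gelatin from Tuesday would be best. Otherwise, I'll take a median projection of a few dozen gelatin images, favouring inhibitor wells, and blur it with a Gaussian of sigma around 50 pixels, checking that no holes survive.
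- Subtract the camera offset from both the images and the flat, divide each image by the flat in 32-bit, and normalise each to its median intact gelatin intensity.
- Set a new threshold, starting at about 70 to 80% of intact intensity. I'll tune it on a few control and inhibitor fields, then fix it for the batch. The old value doesn't transfer between cameras.
- Check the pixel size, since the macro's size filters may also need changing.
- Measure degradation within cell outlines, or per cell, so that the different field size doesn't skew things.

The quickest confirmation is to rerun a few central crops, where the excess should largely disappear. After full correction, cell-free corners should read close to zero and real holes should remain in the masks.

If the corners are still too noisy, I'll use the same central crop throughout, or divide each image by a heavily blurred copy of itself, watching that large holes aren't lost. For Friday, I'll show inhibitor relative to Tuesday's controls, with masks before and after correction. The slides can stay cold and dark as a backup, and next session I'll take flat and dark frames and ask about the lamp alignment.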